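An antagonist is meant to tell you whether a response needs a particular signal. Yet in kidney cells, blocking interleukin-1 can suppress one gene while another, Fas, stays fully induced. Fas responds to so little interleukin that whatever escapes the blockade probably saturates it.

Now take a test tube in which the protein APC helps tag β-catenin for destruction. With the kinases fully active, much of the tagging happens without APC, so it seems unimportant. Restrain one kinase and its contribution stands out. In both cases, an output near its limit conceals changes upstream.

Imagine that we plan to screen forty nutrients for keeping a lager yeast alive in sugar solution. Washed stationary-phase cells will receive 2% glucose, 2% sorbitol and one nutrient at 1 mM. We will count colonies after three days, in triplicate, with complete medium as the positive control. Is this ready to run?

Notice that every candidate faces a single, powerful challenge. If the drive exceeds what the full effect requires, you can counter much of it and see nothing. Glucose here resembles the surplus interleukin or kinase activity, and death is the output with no room to move. Useful nutrients would be discarded, however well the positive control worked.

In one laboratory yeast background, 10 mM glucose kills as thoroughly as 2%, or 110 mM, but the higher dose can hide about three logs of rescue. The mechanism is unproven, and for lager yeast this is only a suspicion. So first run 0, 2, 4, 6, 8, 10, 20 and 110 mM without nutrients. Screen at the lowest dose that kills fully, and compare with 110 mM before calling any nutrient inactive.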